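How can the right candidate lose? In protein identification by mass spectrometry, each spectrum is awarded to one sequence from a database. Fill that database with doubtful predictions, and wrong sequences of the same mass take spectra from true ones. Wherever candidates contend for something limited, one's showing depends on who else is admitted.

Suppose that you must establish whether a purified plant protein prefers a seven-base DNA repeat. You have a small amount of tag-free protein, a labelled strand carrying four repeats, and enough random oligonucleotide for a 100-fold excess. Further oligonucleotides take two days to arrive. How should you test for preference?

Putting these materials in one gel shift would create another contest for a limited prize, in which added entrants displace a good one.

| Database search | Gel shift |
|---|---|
| Spectrum | Scarce protein |
| True sequence | Labelled repeat |
| Doubtful predictions | Random DNA |
| Lost identification | Lost band |

The match is imperfect. Wrong sequences win by scoring higher, whereas random DNA can win by abundance despite binding worse. You could therefore dismiss a real preference.

A shift abolished by 100-fold random DNA is compatible with strong selectivity. Thinning out the rivals is also insufficient, because the best target may be the unlabelled complement. Order both strands, the duplex and scrambles matched for length and composition. Immobilise biotinylated versions separately for surface plasmon resonance, at about 60 response units each. Titrate protein from 50 to 800 nM, adjusting as needed, and report ratios of apparent dissociation constants.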